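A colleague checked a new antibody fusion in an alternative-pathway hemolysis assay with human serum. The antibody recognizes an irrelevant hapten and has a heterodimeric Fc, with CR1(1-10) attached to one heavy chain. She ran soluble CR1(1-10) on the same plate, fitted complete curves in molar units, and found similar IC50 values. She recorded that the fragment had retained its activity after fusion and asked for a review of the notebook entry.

Count the CR1 units on each molecule first. This construct has one, just like the reference, so a potency ratio near one is the sensible expectation. A much larger alternative-pathway ratio, around 6-12, is expected for certain antibodies carrying two units, probably because the pair binds adjacent C3b molecules. Here there is no tethered partner to make that second contact. Her direct comparison of molar IC50 values is appropriate, and the similar values support retained activity. The entry can be approved as written.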